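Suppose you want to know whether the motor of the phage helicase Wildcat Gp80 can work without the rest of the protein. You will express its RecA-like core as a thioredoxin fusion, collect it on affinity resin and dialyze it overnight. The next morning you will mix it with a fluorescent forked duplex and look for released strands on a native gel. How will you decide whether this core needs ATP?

Most people would omit ATP and trust that lane. But prepared this way, this core can unwind without added ATP, then require it after more dialysis, probably because nucleotide comes along through purification. So before you announce passive melting or blame a contaminant, dialyze again against fresh buffer. Watch for A260/A280 to fall from about 1 to about 0.6, as a rough guide. Check by 12% SDS-PAGE that you still have protein, then assay with and without 4 mM ATP. If it now needs ATP, use that batch and report dependence after extended dialysis.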